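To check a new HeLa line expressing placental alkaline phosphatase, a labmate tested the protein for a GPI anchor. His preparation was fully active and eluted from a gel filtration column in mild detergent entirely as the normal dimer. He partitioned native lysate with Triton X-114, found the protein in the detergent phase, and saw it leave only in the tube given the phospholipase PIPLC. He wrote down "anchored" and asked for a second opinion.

His conclusion stands. Native partitioning misleads when a protein aggregates, since anchored molecules can then remain aqueous, probably with their lipid hidden. That calls for 3 M guanidine before the first separation and removal of the denaturant before digestion. His enzyme is active and runs wholly at its normal size, so that concern does not apply and denaturation would add nothing. The PIPLC-dependent departure from detergent also distinguishes a GPI anchor from a transmembrane segment. He can keep the entry and use the line as planned.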